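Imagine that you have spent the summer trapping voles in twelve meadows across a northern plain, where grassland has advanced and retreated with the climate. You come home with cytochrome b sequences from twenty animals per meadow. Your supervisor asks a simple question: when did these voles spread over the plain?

Most of you would fit the spatial expansion model, see that it wasn't rejected, and report τ. But suppose the voles spread twice. Their pairwise differences may then have two nonzero peaks, and your model can draw only one. It tends to pick whichever dominates locally, and it can still pass. Neighbouring meadows with identical histories can come out severalfold apart in age.

So look at the curves. Lay each meadow's fit over its data. Then pool meadows that no major barrier separates, and ask whether the pooled peaks reappear within meadows, because structure makes peaks too. With one consistent peak and a good fit, keep τ. With two, never average. Simulate one and two spatial expansions, 1,000 times each, and compare your data with the means, 95% envelopes and individual runs.

Date each supported peak by multiplying its mode by generation time and dividing by twice the whole-sequence mutation rate per generation. Hold those dates loosely. This approach has had little validation, and old lineages meeting again can look similar, so map your haplotypes and check nuclear genes.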